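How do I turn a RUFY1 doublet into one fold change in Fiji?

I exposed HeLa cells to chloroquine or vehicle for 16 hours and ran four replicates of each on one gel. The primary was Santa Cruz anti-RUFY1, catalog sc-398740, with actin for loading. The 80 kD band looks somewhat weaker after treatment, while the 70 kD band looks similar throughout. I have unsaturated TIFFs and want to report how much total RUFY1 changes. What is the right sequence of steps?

The choice that matters most is to leave out the 70 kD band. RUFY1 has a real short isoform of that size, but when RUFY1 is knocked down in HeLa, only the upper band detected by sc-398740 diminishes. The lower one is non-specific, however clean it looks, so its steadiness is no evidence that chloroquine spares the short isoform.

Summing would dilute your effect. With a constant band making up a fraction f of the combined vehicle signal, observed fold change = (1 − f) × true fold change + f. If f were 0.4, a true halving would come out as 0.7.

1. Check your antibody lot by blotting control lysate next to a RUFY1 knockout or an efficient knockdown of all isoforms. Accept only bands that respond.
2. In Fiji, make sure bands have higher pixel values than the background, inverting the image if needed. Select Area and Mean gray value under Set Measurements.
3. Measure a rectangle around each 80 kD band and another on nearby empty membrane. Keep the lower band out of both. If the doublet is fused, run a new gel further.
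4. Calculate S = area × (band mean − background mean), and repeat for actin.
5. Divide each 80 kD value by its actin value. Divide those ratios by the average vehicle ratio to get fold changes.
6. Use the same rectangles on your depleted control. Its value should be far lower. Otherwise, suspect poor depletion or unwanted signal in the box.
7. Name the measurement "long-isoform RUFY1 (Rabip4′)." To claim a total, you would need an antibody shown to detect both forms specifically.

The evidence here is narrow and confined to HeLa, and a trace of short isoform could sit beneath the lower band. Repeat the first step whenever you change cells or antibodies. If another antibody loses both bands on knockdown, you can sum its bands.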